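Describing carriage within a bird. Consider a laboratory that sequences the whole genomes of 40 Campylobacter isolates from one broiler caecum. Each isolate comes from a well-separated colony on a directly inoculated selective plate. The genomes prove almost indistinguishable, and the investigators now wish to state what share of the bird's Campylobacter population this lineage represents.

Well-separated colonies are not a random sample of the gut, or even of the plate. Co-dominant types often grow without being picked, and a lineage supplying every isolate may represent only a fifth of direct reads. Neither genome resolution nor additional isolates repairs this selection, so the share remains unknown.

Instead, divide a mixed sample, freezing half and plating half. Harvest the entire plate, confluent growth included, and deeply sequence porA amplicons from both preparations. Read approximate abundance from the uncultured half and culturability from the harvest, remembering that strains can share a porA type.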